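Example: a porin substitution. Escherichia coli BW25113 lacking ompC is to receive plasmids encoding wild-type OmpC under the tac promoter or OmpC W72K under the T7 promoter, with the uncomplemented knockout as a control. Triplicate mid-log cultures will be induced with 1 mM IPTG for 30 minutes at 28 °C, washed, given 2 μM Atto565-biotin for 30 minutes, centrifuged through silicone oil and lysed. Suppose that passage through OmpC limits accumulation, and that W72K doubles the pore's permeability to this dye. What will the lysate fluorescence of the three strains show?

Let's start with how much porin each strain makes, because accumulation depends on the number of pores as well as the permeability of each. A substitution can alter folding or assembly, and a twofold drop in abundance would cancel our twofold gain. Here, though, we have a much larger difference in abundance before folding even comes into it.

We have wild-type OmpC under tac, which the host's own RNA polymerase reads, so IPTG will induce it. We have W72K under the T7 promoter, which needs T7 RNA polymerase. BW25113 doesn't carry that polymerase, as it is not a DE3 lysogen, and nothing described supplies it. IPTG can relieve lac repression, but we still have no enzyme to transcribe from that promoter. Could stray transcription from the plasmid save us? We would need about half the induced wild-type protein level just to match the wild-type signal, and read-through is very unlikely to approach that.

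So we should expect the wild-type complemented strain to give the highest fluorescence, with the W72K strain at or near the uncomplemented knockout. Those two will show the background from other entry routes and from bound or trapped dye. We would be tempted to conclude that W72K blocks the pore, when the more permeable protein was scarcely made.

To see the real effect, we should put both alleles in the same tac vector and compare their levels in outer membrane fractions. With equal abundance, W72K should give up to twice the wild-type signal above the knockout, provided uptake has not approached equilibrium by 30 minutes.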